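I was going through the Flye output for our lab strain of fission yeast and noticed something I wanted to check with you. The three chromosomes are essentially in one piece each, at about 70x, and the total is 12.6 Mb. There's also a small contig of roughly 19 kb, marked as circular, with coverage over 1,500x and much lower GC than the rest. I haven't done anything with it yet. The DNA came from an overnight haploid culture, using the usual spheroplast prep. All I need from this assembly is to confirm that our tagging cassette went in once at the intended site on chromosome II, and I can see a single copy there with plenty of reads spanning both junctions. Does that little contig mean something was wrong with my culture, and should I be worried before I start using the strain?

No, nothing suggests a problem with your culture. That contig is almost certainly the mitochondrial genome, which is expected in a total DNA prep:

- The fission yeast mitochondrial genome is about 19.4 kb and normally assembles as a circle.
- Its GC content is about 30%, compared with 36% for the nuclear genome.
- Cells carry many copies, so roughly twenty times the nuclear coverage is normal.

If you want to confirm it, a quick BLAST should give a near full-length match to S. pombe mitochondrial DNA. You can then label it and leave it in the assembly.

Your 12.6 Mb total is also right, and a single cassette with reads spanning both junctions is the evidence you needed. Freeze a glycerol stock and go ahead with the strain.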